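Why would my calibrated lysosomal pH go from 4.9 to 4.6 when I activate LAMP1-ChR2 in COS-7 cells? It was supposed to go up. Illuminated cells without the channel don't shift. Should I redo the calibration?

I wouldn't redo it on this evidence, because the drop is probably real. Lysosomal ChR2 acidifies the lumen in HEK293T cells unless the V-ATPase is blocked, and your COS-7 cells may well behave the same way. A calibration error would usually change the size or absolute values of a shift without reversing its direction, and your illuminated controls are flat.

ChR2 conducts sodium and other cations as well as protons. The likely but unproven explanation is that cations leaving the lumen reduce the positive voltage opposing the V-ATPase, so the extra pumping outweighs the proton leak. To check the effect in your cells, I'd do the following in order:

1. Look at the raw channels in your existing data. They should change as they do between your pH 5 and 4.5 standards. If only the supposedly pH-insensitive channel moves, suspect bleaching or bleed-through from the construct's tag, which cells without the channel wouldn't reveal. Illuminating ChR2 cells without the probe will check the tag.

2. Add 100 to 200 nM bafilomycin for 10 to 15 minutes, then illuminate before the gradient has collapsed. Compare with bafilomycin in the dark, since pH will be drifting upward. If the pump drives the drop, blocking it should remove the drop and uncover the rise you expected.

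3. Follow recovery for 10 to 20 minutes in the dark, then stimulate again. A reversible, repeatable response that scales with light dose argues strongly against bleaching. If doubt remains, a nonconducting ChR2 mutant with the same tag is the cleanest control.

Recalibration is worthwhile if your standards don't bracket 4.6 or your probe is near its floor, as fluorescein is and pHluorin certainly would be. In that case, use Oregon Green or LysoSensor Yellow/Blue dextran, with 10 µM each of nigericin and monensin in high-potassium buffers from pH 4 to 6 in half-unit steps. Keep exposures brief and sparse, because excitation around 440 to 490 nm also opens ChR2 and can shift your baseline.

If you need light to raise the pH without inhibitors, use the lysosome-targeted chloride pump NpHR3.0, a halorhodopsin, at 594 nm. Look for a rise over one to three minutes to confirm it works in COS-7. An inward proton pump such as a xenorhodopsin is another option. For a quick positive control, 10 to 20 mM ammonium chloride works within seconds.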